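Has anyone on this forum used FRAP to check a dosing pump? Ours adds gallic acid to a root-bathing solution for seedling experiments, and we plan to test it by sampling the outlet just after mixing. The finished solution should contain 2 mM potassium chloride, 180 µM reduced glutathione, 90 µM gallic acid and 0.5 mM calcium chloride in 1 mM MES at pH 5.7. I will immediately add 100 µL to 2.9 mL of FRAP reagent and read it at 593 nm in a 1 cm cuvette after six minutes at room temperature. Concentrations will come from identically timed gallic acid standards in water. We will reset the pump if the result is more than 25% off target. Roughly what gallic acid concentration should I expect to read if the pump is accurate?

The tempting answer is 90 µM, because glutathione alone reacts sluggishly in acidic FRAP reagent. That assumes, though, that the two reductants behave independently when mixed.

The other ingredients should be harmless. Your dilution is 3.0/0.1 = 30-fold, so the MES cannot shift the acetate-buffered pH, and neither salt reduces iron. Gallic acid becomes 90/30 = 3 µM against millimolar ferric iron, which rules out reagent exhaustion. Immediate sampling at pH 5.7 also leaves little opportunity for air oxidation.

Glutathione is harder to dismiss. Iron oxidises gallic acid to semiquinone and quinone intermediates, which thiols can intercept, either reducing them back or forming an adduct with its phenolic groups restored. Either product can reduce more iron. Gallic acid can thus draw electrons from glutathione that would barely register alone. Your water standards lack this route, and a glutathione-only blank would miss it.

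For a rough size, suppose gallic acid delivers about five electrons in six minutes. Each glutathione could add one through recycling to the disulfide, or two through addition and reoxidation. Complete reaction would add between 180/5 = 36 and 360/5 = 72 µM of apparent gallic acid, giving between 90 + 36 = 126 and 90 + 72 = 162 µM. The excess could be smaller if trapping is slow at this dilution or displaces other reactions that reduce iron.

Your upper reset limit is 90 × 1.25 = 112.5 µM, so there is a real risk of turning down an accurate pump and underdosing the seedlings.

I would expect roughly 140 µM. I am fairly confident that it will read high, but the size is only a mechanistic estimate. Make your standards fresh in the complete bathing solution, including 180 µM glutathione, and apply the 25% rule against those. An accurate pump should then read about 90 µM.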